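Dear student,

A patch of cortex behind the forehead grows more active when people choose valuable options. But confidence rises with value and also tracks that activity. Leave confidence out of the regression, effectively fixing its contribution at zero, and value can collect the credit for both.

Some methods for estimating dengue prevalence assume that blood counts within cases and non-cases look alike at every hospital. They can read substantially high, probably because other local differences get converted into prevalence. In each case, whatever the model forbids turns up in something it estimates.

That brings me to your proposal.

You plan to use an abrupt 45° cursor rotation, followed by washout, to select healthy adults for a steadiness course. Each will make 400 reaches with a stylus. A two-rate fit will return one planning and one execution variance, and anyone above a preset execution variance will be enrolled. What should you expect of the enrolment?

Your model forbids variance to change during learning, so any surge must be absorbed by what remains. Changing planning noise is your omitted confidence or hospital difference, and execution variance is your swollen estimate. Expect to enrol too many people, even with excellent fits to the mean curves.

The particular finding here is that fast planning noise appears to grow with the fast state's magnitude. Constant-noise fits understate it and can put execution variance about half again too high. You cannot collect it as you would a rating or a diagnosis, so model it. Set fast planning variance to s² + κ²x_f², with x_f the fast state, and fit each person by Kalman-filter likelihood.

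Also fit error-dependent execution noise. AIC may barely separate these accounts, so subtract the noise-free trajectories and follow lag-one autocovariance in 21-trial windows, averaged across people. Planning noise raises it after rotation onset, while execution noise lowers it. Enrol from the model whose simulations reproduce that time course.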